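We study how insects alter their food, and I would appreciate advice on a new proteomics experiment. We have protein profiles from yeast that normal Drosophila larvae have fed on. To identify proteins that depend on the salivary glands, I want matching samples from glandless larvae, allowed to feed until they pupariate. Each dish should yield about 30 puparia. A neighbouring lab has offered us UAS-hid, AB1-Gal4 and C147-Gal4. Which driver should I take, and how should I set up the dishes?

Take the UAS-hid stock, but order a GawB-derived hsp70-Gal4 driver. Neither offered driver gives surviving larvae with hid, and nor does T155 or 34B. Their catalogue descriptions probably miss expression in tissues the larva cannot spare. The hsp70 line works because it is already switched on in the salivary glands at ordinary temperatures. You will never heat-shock it.

Ask the supplier to confirm the GawB origin, as you cannot assume that other heat-shock constructs share this property. There is a suitable insertion on the third chromosome. When it arrives, mate it to UAS-nuclear-GFP and examine first, second and third instars under your rearing conditions. You should see signal in the glands alone.

Next, mate the driver to a stock with both UAS-hid and UAS-nuclear-GFP. Raise these offspring and the reporter-only controls at 25°C from the egg onward. Every transfer and inspection must stay below 30°C, or heat stress may spread hid expression through the body. Even 29°C leaves little room for incubator drift.

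Give every dish freshly mixed paste of about one part dry yeast to one part water, and do not let it dry. Saliva is thought to lubricate food, so softness matters. Check that the experimental larvae are alive with no visible glands, while control glands are bright. Treat green nuclei in other organs as evidence of unwanted induction.

Use a few pilot dishes to find the proportion of hatchlings that pupariate. Divide 30 by the lower confidence limit of that proportion and round up to get the starting number per dish.

Support for this approach is qualitative, and nobody should assume normal timing or immediate gland loss. Inspect the pilot daily, and collect only paste supplied after the glands are undetectable. Remember when assigning proteins that survival does not rule out damage to a dispensable tissue.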